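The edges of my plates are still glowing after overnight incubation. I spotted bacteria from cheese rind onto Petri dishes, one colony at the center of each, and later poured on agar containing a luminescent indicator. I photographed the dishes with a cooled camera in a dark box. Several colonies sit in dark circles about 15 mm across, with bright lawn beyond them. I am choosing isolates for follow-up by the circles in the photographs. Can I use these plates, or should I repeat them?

The deciding detail is that you score an image, which records the dark zone separately from the bright lawn. You can use these plates.

Glowing edges cause trouble when an instrument reduces a whole well to one number. A poorly diffusing antibiotic can then leave survivors at the wall of an agar overlay, and their light hides the inhibition at the center. The remedy in that case is to add the indicator in broth and require background readings at 24 to 48 hours. Your measurement never adds the edge to the center, so keep the overlay and score the zones as usual.

1. Check that the lawn glows evenly away from each colony. Light at the edge shows that the indicator grew.
2. Compare each image with the dish under ordinary light, to make sure that the dark area is not a bubble or a gap in the overlay. Look for reduced indicator growth there too.
3. Compare with a known producer and a known nonproducer treated the same way, running them now if necessary. Only the producer should give a clear halo.
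4. Using the same exposure throughout, measure each zone in two perpendicular directions and average the values. Record the colony diameter as well.
5. Select isolates whose zones extend clearly beyond the colony. Darkness confined to the colony itself is weaker evidence, since local competition can cause it. There is no need for the whole dish to go dark.
6. Recover the selected isolates from indicator-free stocks and confirm that their zones recur. Check the agar pH, since strong acid can imitate an antibiotic, and test extracts for activity.

Do not rank different isolates' potency by diameter, because zone size also depends on how much compound is made and how readily it spreads.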